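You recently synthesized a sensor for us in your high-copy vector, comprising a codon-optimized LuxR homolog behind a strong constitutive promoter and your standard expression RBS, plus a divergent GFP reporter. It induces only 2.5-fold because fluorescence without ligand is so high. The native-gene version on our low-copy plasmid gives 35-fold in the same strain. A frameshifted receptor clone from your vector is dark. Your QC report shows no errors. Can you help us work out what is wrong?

Most likely, our design makes too much receptor. A strong promoter, strong RBS, codon optimization and high copy number together can raise expression far above that of your original. Many LuxR homologs are slightly active without ligand, and with enough protein, that activity turns on the reporter. A construct can do this with a perfectly correct sequence, so it would pass QC.

Your controls support this. The dark frameshift clone shows that the background needs the receptor, which argues against a leaky reporter promoter or vector read-through. Your 35-fold result makes an activating compound from the strain unlikely, assuming the same medium. Extra reporter copies may also contribute, by raising the baseline while induced output hits the cell's expression limit.

I would first give the receptor a very weak RBS such as B0033, nominally 1% of the strong B0034. That sounds drastic, but the excess can be so large that plenty of receptor remains for full induction. The best level varies by homolog, so make a small panel aiming for roughly 10- to 1,000-fold less receptor, including an even weaker version with an inefficient start codon. Weaker Anderson promoters such as J23110 and J23114 are another route. In parallel, you can move the whole cassette into your low-copy backbone, which reduces both receptor and reporter dosage. Keep the rest of the coding sequence and the GFP RBS, and leave the reporter promoter and its binding site untouched, since they sit close by in a divergent layout.

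Test three colonies of each alongside the current construct, your original sensor and the frameshift clone, using no ligand and a tenfold dilution series up to saturation. Compare background-subtracted GFP per OD at the same growth stage. If excess receptor is responsible, the baseline will fall sharply, and the induced signal may even rise, possibly because resources are freed for GFP. The first cost is usually that more ligand is needed, so choose the best fold induction at your working concentration. For a nearly full response, that should be ten to twenty times the half-maximal concentration (EC50). Baselines near autofluorescence can inflate the ratio.

If the baseline stays high, put the native gene with its original promoter and RBS into the new cassette on your low-copy backbone, then change one part at a time. Use fresh transformants throughout, since burdensome constructs quickly select for dim mutants that can look like improvements.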